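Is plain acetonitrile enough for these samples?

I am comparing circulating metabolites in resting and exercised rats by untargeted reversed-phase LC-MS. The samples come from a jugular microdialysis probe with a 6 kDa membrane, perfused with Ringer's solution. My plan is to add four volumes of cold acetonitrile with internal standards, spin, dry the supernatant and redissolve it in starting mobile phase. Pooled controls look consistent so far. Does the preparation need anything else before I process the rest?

Best answer: Keep your preparation as it is. An extra step is worthwhile with whole serum or plasma, where bringing the sample to 1% formic acid before acetonitrile can strengthen signals, probably by freeing metabolites that would otherwise sink with their carrier proteins. Your 6 kDa membrane keeps albumin and similar carriers out of the dialysate. You have collected the unbound fraction, so there is no carrier-bound material for acid to release. Process the rest with plain acetonitrile, and put your blanks and pooled controls through the same steps.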